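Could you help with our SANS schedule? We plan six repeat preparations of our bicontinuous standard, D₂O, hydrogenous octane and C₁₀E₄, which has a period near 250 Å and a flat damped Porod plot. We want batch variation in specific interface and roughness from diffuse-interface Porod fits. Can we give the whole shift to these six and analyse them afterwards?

Your fit takes the interfacial profile as given, and a mistaken given usually reappears as bias in whatever is fitted. For that to happen here, the sample must scatter in a way that one blurred step cannot describe. Sugar surfactants probably do, through a layer of bulky hydrated heads, which lowers the fitted roughness and raises the area. With those, the values have to be called apparent, or withheld if there is no plateau.

C₁₀E₄, though, is an ethoxylate, and yours gives a clean plateau. Those are the conditions under which ordinary Porod analysis works.

So yes, spend the shift on the six. Subtract the incoherent background as usual, fit I = Kq⁻⁴exp(−q²t²), and calculate the invariant identically for each. Report specific interface and roughness directly, with their spread across batches.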